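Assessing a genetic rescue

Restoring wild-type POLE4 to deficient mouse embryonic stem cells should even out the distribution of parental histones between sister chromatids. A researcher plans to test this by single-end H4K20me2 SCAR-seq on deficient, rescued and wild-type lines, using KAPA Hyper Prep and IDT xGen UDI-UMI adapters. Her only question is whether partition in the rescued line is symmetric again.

The ordinary score, (F − R)/(F + R), is sufficient, with F and R denoting forward and reverse mapped signals. Average it around initiation zones for each line. Rescue is supported if the deficient line departs from zero while the rescued line, with adequate coverage, lies flat like wild type.

More care is needed when a conclusion names a strand. This library workflow appears to report the complement of nascent DNA, which would turn leading-strand bias into apparent lagging-strand bias and vice versa. Directional claims therefore call for an identically processed reference, such as leading-biased H4K20me2 from MCM2-2A mouse embryonic stem cells. If that reference is inverted, one first tries a single multiplication by −1 and checks that its known pattern returns.

The rescue question names no strand. Zero remains zero when negated, and any leftover asymmetry stays equally far from it. A strand swap can thus neither fake a rescue nor conceal one. The researcher should use the standard calculation and judge the line by how flat its profile is.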